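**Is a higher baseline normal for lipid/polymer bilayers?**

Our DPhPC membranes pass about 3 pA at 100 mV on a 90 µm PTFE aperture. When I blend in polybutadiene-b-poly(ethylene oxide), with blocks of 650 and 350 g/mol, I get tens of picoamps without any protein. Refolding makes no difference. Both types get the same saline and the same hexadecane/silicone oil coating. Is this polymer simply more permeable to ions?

**Best answer**

You can't conclude that yet, because your coating is reported to make this very blend leak. With hexadecane alone, it should seal. Your good DPhPC baseline doesn't clear the coating, since pure lipid works with either oil. Refolding doesn't clear it either, because each new membrane sits on the same oily rim.

Mount a fresh film in a silicone-free cell. Coat the aperture with a drop of hexadecane at 4% v/v in pentane, wait a couple of minutes, and fold as before. After five to ten minutes, verify thinning by capacitance and work out the leak as [I(100 mV) − I(0)]/100 mV. Picoamps divided by millivolts give nanosiemens, and under 0.1 nS is a reasonable target.

Neither the size nor the mechanism of the silicone effect is established, so your current alone can't prove the diagnosis. Prepare a few independent lipid and hybrid membranes with each coating. If the excess appears only where hybrid meets silicone, blame that combination. If it persists on clean hexadecane, start investigating the polymer.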